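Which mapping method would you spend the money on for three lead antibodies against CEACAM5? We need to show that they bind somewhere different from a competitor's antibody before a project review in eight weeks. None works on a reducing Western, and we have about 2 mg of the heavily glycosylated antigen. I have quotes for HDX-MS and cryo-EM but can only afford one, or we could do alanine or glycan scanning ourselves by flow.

I'd spend it on cryo-EM, provided the vendor can deliver within six weeks. Your epitopes are probably conformational, and CEACAM5's dense glycosylation can leave HDX-MS with coverage gaps exactly where you need data. Cryo-EM tolerates glycans, and even a moderate-resolution map can show Fabs at different sites. Flexibility and preferred orientation are the main risks, so secure a basic answer in house too.

1. In week one, book the microscope, start making Fabs and cross-compete all four antibodies by BLI, SPR or flow. Test both orders with a saturating first antibody, typically 100 to 300 nM, and include self-blocking controls. Simultaneous binding is strong evidence for distinct sites and may satisfy the review by itself. Blocking is less conclusive, since neighboring antibodies can clash.

2. In weeks one to three, assign domains by flow using tagged deletions or swaps with a CEACAM your antibodies don't recognize. The repeated domains look alike at modest resolution, so this also helps you interpret the maps.

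3. By week three, submit complexes made with about a 1.5-fold molar excess of each Fab and purified by size exclusion. Budget roughly 200 to 300 µg of antigen per complex. Combine noncompeting Fabs, including the competitor's, to add mass and reduce the number of datasets. Prioritize any lead that blocks the competitor.

4. Use the remaining weeks to test a few mutations at each proposed site, with the noncompeting antibodies as folding controls.

Before signing, check how many complexes the quote covers and whether it includes grid optimization and processing. I'd choose HDX-MS instead if EM cannot meet the deadline and the HDX provider can demonstrate good coverage of your antigen, ideally with deglycosylation after quenching.

If neither can commit, use glycan scanning within the mapped domains. It locates a patch with fewer constructs than alanine scanning, which is better saved for distinguishing overlapping epitopes.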